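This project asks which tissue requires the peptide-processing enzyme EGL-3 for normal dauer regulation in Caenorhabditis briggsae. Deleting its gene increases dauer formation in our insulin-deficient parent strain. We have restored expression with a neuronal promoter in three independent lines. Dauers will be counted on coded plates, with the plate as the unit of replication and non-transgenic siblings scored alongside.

The conventional analysis would equate neuronal rescue with a neuronal requirement, but rescue shows only that a source suffices. In C. elegans, convertases sometimes rescue from tissues without detectable substrate, possibly by secretion, while other phenotypes respond only to particular neurons. Because reports conflict for unknown reasons, we will check C. briggsae directly. We will add intestinal and muscle lines, measure expression, and compare each with its non-transgenic siblings. We will then remove the endogenous enzyme tissue by tissue in the parent strain, assigning a requirement only where removal increases dauer formation.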